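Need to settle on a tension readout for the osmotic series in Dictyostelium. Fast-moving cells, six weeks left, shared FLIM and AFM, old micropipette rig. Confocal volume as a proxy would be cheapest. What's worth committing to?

I'd commit to micropipette aspiration, provided the rig works within a week. It is well established in Dictyostelium, gives absolute values and avoids booking queues. It measures cortical tension, including the membrane's contribution, so frame your claim accordingly. Volume is a useful check on the shock, but cannot stand in for tension, because membrane reserves and the contractile vacuole uncouple the two.

Spend week one checking for leaks and pressure drift. Use BSA-passivated pipettes about 5 µm in inner diameter, find the pressure at which the tongue length equals the pipette radius, and apply Laplace's law. Vegetative cells should give roughly 1 mN/m, and about 5 µM latrunculin should lower that clearly. Lifting cells off the glass deals with their movement.

Use weeks two to four for buffer with 0, 50, 100 and 200 mM sorbitol, aiming for 15 to 20 cells each over three days. Keep the time after shock and time out of growth medium fixed, since the cells adapt and begin developing. That leaves two weeks for repeats and analysis.

If the rig fails, or you specifically need apparent membrane tension, switch to AFM tether pulling, and book fallback slots now. I'd skip Flipper-TR FLIM, since motion limits photon collection and its sensitivity to lipid packing would take too long to validate.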